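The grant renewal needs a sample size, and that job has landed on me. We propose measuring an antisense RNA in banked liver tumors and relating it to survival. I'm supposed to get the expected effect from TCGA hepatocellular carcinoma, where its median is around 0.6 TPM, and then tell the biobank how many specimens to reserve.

My budget inherits that hazard ratio, and for such a faint transcript, another pipeline could shift it either way. I'll prespecify STAR, obtain legacy RSEM too, and measure their correlation and median-split agreement in matched patients. After z-scoring each, I'll fit identical Cox models and report both with intervals.

For 80% power at two-sided 5%, required deaths are roughly 7.85/(ln HR)², using the per-SD ratio, before allowing for covariates. I'll divide by the expected death fraction to get specimens under each estimate, and disclose any dependence on processing rather than pick the cheaper answer.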